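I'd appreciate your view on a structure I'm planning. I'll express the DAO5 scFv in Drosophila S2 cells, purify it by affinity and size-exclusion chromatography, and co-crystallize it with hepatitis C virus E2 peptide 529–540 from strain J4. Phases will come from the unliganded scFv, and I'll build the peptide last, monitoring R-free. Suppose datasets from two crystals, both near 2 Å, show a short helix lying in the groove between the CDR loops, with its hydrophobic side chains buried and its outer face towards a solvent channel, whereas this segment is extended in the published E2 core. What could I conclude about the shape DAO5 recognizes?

I start by picturing the peptide in the drop. With only twelve residues, it flickers among many shapes, and its hydrophobic side chains have nowhere to hide. When it meets the scFv, the groove holds whichever shape fits. It has ample time to bind, leave and rebind before a crystal grows, so the complex entering the lattice has already settled into its preferred arrangement.

Could a neighbouring molecule then push it into a helix? That can happen to short peptides, and two crystals of the same form would share the same packing, so their agreement alone would not exclude it. But to change my reading, the lattice would have to outweigh the antibody's grip and remodel the bound residues. Here the hydrophobic side chains are buried between the CDR loops, while the outer face, where a neighbour would have to press, looks onto solvent. Packing might nudge a terminal residue, but it is very unlikely to have created the helix.

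I also wonder whether the peptide looks helical only because it was built that way. The phases come from a model without peptide, so its initial difference density is essentially unbiased. Near 2 Å, the backbone path and bulky side chains should clearly distinguish a helix from an extended strand. Within E2, meanwhile, the same residues are held by the surrounding fold, so a different shape there is no contradiction.

I would conclude that DAO5 recognizes residues 529–540 in a helical conformation, through the hydrophobic face buried in its groove, and that this differs from the extended form in the published core. If DAO5 also binds intact E2, that argues that this segment can rearrange and expose those side chains. The structure does not say how often that happens on virions, or whether the antibody selects or induces the helix, but it does establish the bound shape.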